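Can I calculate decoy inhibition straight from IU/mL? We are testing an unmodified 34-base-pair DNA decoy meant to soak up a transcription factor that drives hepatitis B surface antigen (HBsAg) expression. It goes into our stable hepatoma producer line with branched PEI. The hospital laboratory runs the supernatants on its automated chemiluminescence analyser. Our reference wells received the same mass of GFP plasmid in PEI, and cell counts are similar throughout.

You need different reference wells first. Even unrelated short duplexes in branched PEI can cut HBsAg secretion by around half in healthy cells, and any analyser will report that loss. Plasmid complexes don't do it, nor does either component separately. Run a non-binding, unmodified 34-base-pair duplex at your decoy's dose and PEI-to-DNA ratio. Specific inhibition is 1 − (decoy IU/mL ÷ control IU/mL), assuming the effects multiply. Show both against untreated cells, since the background's size is only thinly documented, and confirm with a non-PEI reagent.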